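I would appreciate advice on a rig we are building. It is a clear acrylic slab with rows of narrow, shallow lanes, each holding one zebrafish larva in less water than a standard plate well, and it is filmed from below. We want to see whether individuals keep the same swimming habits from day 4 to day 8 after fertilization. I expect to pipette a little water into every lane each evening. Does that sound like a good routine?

I would test covering the lanes with optical adhesive film. In multiwell plates, sealed larvae behave more vigorously and for longer than those topped up daily, with no sign of harm. That works through day 7, but your smaller volumes and extra day could leave oxygen short. Record siblings in sealed and refilled lanes together through day 8, adding spares so you can drop lanes with bubbles. Compare survival, final-day swimming and day/night contrast. Seal the rig if the covered larvae do no worse and enough lanes remain; otherwise, change films or keep pipetting.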